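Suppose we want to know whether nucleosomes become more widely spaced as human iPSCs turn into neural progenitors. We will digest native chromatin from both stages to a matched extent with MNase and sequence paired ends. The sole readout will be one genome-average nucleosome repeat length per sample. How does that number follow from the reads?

Nucleosomes spaced L apart yield fragment midpoints separated by L, 2L and so on, so peak distance plotted against peak number has slope L.

REST and CTCF sites can add central fragments that overlap nucleosome lengths. Labs disagree about what protects these, so profiles centered on those motifs need a check of length against position.

Here, however, the average covers the whole genome, and those sites supply a negligible share of reads. Keep the usual 130–200 bp fragments, make a histogram of midpoint distances, and report the fitted slope.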